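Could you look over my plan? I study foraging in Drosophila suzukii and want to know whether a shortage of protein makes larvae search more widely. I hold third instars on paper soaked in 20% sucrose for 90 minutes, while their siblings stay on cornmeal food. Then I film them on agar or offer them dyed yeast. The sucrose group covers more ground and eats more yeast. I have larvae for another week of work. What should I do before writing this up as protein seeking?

Most people would first repeat the yeast assay to confirm that the larvae want protein. That would establish their appetite and leave their speed unexplained. Your solution contains 200 g/L of sucrose at 342 g/mol, or 0.58 M, enough to draw water from larvae. In D. melanogaster, this treatment roughly doubles drinking, and a short stay on water returns crawling to about normal without any protein. You will need to check whether that holds in your species.

1. Put most of your effort into a water rescue. After the 90 minutes, move some larvae to water-soaked paper for 15 minutes. Film them alongside fed larvae and larvae left on sucrose. If they slow to the fed pace while still lacking protein, that points to water balance. Any gap that remains may be nutritional. Keep every rinse brief and identical, because soaking could rescue your controls by accident.

2. Compare food, sucrose and water-soaked paper for equal times, measuring drinking and yeast intake. Both deprived groups will probably crawl faster and eat more yeast, but only the sucrose group should drink more. Thirst would not explain fast crawling in the group kept on water.

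3. Test appetite separately. Repeat the yeast assay after the water rescue, and after complete food containing 20% sucrose. Normal yeast intake on that diet ties the appetite to missing protein.

4. If time allows, try sucralose at similar osmolarity. Faster crawling would support an osmotic cause, though weakly, since these larvae are also starving.

Keep exposures well under five hours, beyond which larvae may start dying. Drinking and rescue only imply dehydration, and they do not exclude a contribution from sugar or hunger. If you must write now, report the yeast result as protein appetite, and say that the extra movement could reflect thirst, protein hunger or both.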